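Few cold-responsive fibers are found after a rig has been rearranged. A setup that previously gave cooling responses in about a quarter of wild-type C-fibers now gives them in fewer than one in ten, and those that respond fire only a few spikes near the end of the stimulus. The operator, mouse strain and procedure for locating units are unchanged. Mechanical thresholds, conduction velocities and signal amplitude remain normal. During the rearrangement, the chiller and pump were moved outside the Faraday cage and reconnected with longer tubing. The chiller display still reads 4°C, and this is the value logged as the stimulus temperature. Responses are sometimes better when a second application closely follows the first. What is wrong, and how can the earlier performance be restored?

The stimulus is most likely reaching the skin too warm. The display reports the chiller's temperature, while solution in the longer tubing warms between applications. Each stimulus therefore begins with warm fluid, explaining the late, weak responses, and a second application works better because the line is already cold.

To confirm this, place a fine thermocouple at the receptive field and record two closely spaced applications after the usual idle period. Slow, shallow cooling that improves on the second establishes the cause. Measure the delivered volume too, since longer tubing can reduce flow.

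Shorten and insulate the line, and keep cold solution circulating through a return loop, with a valve close to the chamber. Alternatively, run it to waste until cold before each stimulus. If that is insufficient, fit a small heat exchanger near the outlet, supplied by the chiller from outside the cage. Aim for the earlier cooling profile or, if it was never measured, a reproducible fall from 32°C to below 10°C early in the application.

From then on, log the temperature at the skin alongside the spikes, and check that about a quarter of wild-type C-fibers respond again. Fibers tested since the move should not be classed as cold-insensitive, although their mechanical and conduction data remain usable.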